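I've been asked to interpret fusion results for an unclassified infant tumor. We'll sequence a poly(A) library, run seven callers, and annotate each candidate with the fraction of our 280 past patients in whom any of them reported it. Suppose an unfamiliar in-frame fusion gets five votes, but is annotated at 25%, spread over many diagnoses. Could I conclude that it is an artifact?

I'd be comparing two kinds of evidence: corroborated testimony now, and a history in which one witness was enough. A history like that can be written almost entirely by its least careful witness. Its totals may describe that witness's habits and say little about the event.

So the 25% could be seventy patients in whom one caller misfired, while this infant has the real thing. The spread across diagnoses doesn't settle it, since false calls can span diagnoses whether or not the pair is ever real. I could be throwing out the driver.

I can't conclude anything until I know which callers supported the past calls, because agreement has to come before frequency. I'll recount, leaving this patient out and including only those with at least three callers in one sample, and also calculate each caller's own rate. If the consensus frequency still exceeds 10%, and our commonest driver is well below that, an artifact is likely, though I'll check whether the same noisy callers are sharing an error. If just one caller accounts for the excess, I'll discount its vote, examine the others' breakpoints, and pursue the fusion if at least one has four supporting reads and it isn't a likely read-through.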